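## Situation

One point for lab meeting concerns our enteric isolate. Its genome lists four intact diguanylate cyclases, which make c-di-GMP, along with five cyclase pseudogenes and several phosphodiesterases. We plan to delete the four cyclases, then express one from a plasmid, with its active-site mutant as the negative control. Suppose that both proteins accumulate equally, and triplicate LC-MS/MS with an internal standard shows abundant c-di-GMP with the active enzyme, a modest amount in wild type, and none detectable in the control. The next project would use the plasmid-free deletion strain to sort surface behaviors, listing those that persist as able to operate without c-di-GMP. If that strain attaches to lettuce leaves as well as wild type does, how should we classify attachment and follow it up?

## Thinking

It is tempting to list attachment as independent of c-di-GMP, but that depends on the attaching cells having none. The chemistry looks sound, since the internal standard covers recovery and the assay detects the modest wild-type pool. Equal protein accumulation rules out an unstable control protein. Yet the sample with nothing detectable was the deletion strain expressing a dead cyclase. The strain going onto lettuce has no plasmid, and I haven't measured it.

Could those two differ? Only if some source of synthesis remains. There are five pseudogenes, and that label describes a broken reading frame without showing that the product is inactive. The catalytic domain of these enzymes usually lies toward the C terminus, so an upstream lesion could leave it intact and translatable from an internal start.

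The dead enzyme would then have to hide that activity. Simply binding the nucleotide shouldn't do it, because extraction would denature the protein and release it. But cyclases work as dimers, and an abundant inactive subunit might trap a residual partner. If the construct also carries a working phosphodiesterase domain, it could drain the pool directly. I don't know that either happens, and labs report mixed results on whether a dead cyclase lowers the pool, but the control cannot be assumed to be inert. Separately, a surviving fragment might be active on leaves while contributing little in culture.

Attachment could well be independent, since flagella, pili or surface chemistry might suffice. Still, residual synthesis is a credible risk, and it would compromise every entry on our list. Deleting all five pseudogenes seems premature when I can test the pool more directly.

At lab meeting I will classify attachment as not requiring the four intact cyclases, which I am confident the result supports. We should measure c-di-GMP in the plasmid-free strain under the attachment conditions, then test its attachment while expressing a strong phosphodiesterase or the inactive counterpart. Detectable nucleotide or attachment lost only with the active enzyme would send us to the pseudogenes. If neither appears, attachment can go on the list.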